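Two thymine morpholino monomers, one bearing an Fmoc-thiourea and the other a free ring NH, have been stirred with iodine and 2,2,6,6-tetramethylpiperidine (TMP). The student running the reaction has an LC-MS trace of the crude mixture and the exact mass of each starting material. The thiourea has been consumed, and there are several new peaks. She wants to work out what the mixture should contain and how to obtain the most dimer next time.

Iodine and base remove the elements of hydrogen sulfide (33.99 Da), leaving a carbodiimide. Whichever amine captures it contributes its whole mass, so:

Neutral guanidine mass = thiourea + amine − 33.99 Da.

TMP (141.15 Da) has an NH and, despite its bulk, competes with the morpholino. Its adducts therefore dominate the side products, with one expected at thiourea + 107.16 Da. Lowering the TMP leaves that route open, whereas a tertiary amine cannot give a stable guanidine. She should therefore substitute N-ethylmorpholine, starting at 10–20 equivalents, since a large excess improves the yield without cleaving Fmoc.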